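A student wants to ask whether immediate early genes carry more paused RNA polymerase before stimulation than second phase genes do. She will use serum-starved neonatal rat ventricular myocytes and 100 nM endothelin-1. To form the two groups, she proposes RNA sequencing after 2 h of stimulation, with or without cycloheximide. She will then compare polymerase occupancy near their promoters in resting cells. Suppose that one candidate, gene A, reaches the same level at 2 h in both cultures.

**1. Does gene A belong in the immediate early group?**

She cannot tell yet. In this system, cycloheximide cuts the induction of a subset of transcripts by 20–80% at 1 h and leaves no clear difference at 2 h. A late comparison pools those genes with the ones that resist throughout. Her polymerase analysis would then inherit a mixed group, which could blur a real difference between the classes.

**2. How should she build the groups?**

She should select induced genes from an endothelin time course, then prepare untreated, endothelin-only, cycloheximide-only and combined cultures for both 1 and 2 h. The earlier harvest is the essential addition, while the later one covers genes that rise only then. Suitable starting conditions are 20 μM drug, added 10 minutes before endothelin, and three independent replicates.

Genes induced over twice as strongly by drug alone as by endothelin go into the immediate early group first, since they rise without new protein. For the others, she uses normalized, unlogged values at each time when the gene is induced:

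Inhibition (%) = 100 × (endothelin-only − combined) / (endothelin-only − untreated).

As working cutoffs, under 20% throughout induction means immediate early, 20–80% means probable second phase, and over 80% with no drug-only effect means second phase.

**3. Suppose gene A reads 1 untreated, 9 with endothelin, 1 with drug alone and 5 with both at 1 h, and the drug alone still has little effect at 2 h. Where does it go?**

Its early inhibition is 100 × 4/8, or 50%, which makes it probable second phase. It may need new protein for full induction, with drug-triggered signaling raising it later, or it may be an immediate early gene delayed by side effects. She should keep gene A out of the immediate early group and report its polymerase occupancy with the probable second phase genes as a separate set.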